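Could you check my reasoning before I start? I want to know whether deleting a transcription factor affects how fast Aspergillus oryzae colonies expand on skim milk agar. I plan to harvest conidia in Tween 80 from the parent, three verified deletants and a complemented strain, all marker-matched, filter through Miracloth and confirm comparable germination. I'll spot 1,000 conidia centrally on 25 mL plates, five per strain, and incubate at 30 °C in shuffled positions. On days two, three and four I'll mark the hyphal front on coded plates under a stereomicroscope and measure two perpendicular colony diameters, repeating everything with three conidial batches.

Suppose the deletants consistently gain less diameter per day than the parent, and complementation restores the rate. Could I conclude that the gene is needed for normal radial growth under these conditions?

Colony diameter is a useful measure when a fungus advances as a recognizable, roughly circular front, so the first question is whether that holds on milk agar. Aspergillus oryzae secretes proteases that clear casein, and a transcription factor deletion could alter that halo, or the visible zone of sporulation, without altering extension. Either could mislead someone measuring by eye. You are marking the hyphae themselves under a stereomicroscope, however, so neither boundary should be mistaken for the colony edge.

The inoculum could also matter. Clumped or slowly germinating conidia can change colony size, but you are filtering, counting and checking germination. Measuring the gain between days two and four further separates expansion from a delayed start. The conidia of this species are commonly multinucleate, so residual parental nuclei can persist in transformants. That would tend to hide a defect, though, and your deletants are verified. Marker matching addresses nutritional differences, while agreement among three deletants and rescue by complementation make an unrelated mutation unlikely.

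A subtler possibility is that the deletants digest casein poorly and expand slowly because they obtain less food. That would be an explanation for the requirement you observe, and would only undermine a claim that the factor directly controls tip growth or matters on every medium. Similarly, a narrower colony could be denser and contain just as much biomass, but your conclusion concerns radial growth. Equal agar volumes and shuffled positions handle differences in nutrient supply and temperature, and colonies are unlikely to reach the edge of a standard plate by day four.

I would go ahead as planned. If the deletants consistently expand more slowly and complementation restores the rate, you can conclude that the gene is needed for normal radial growth on skim milk agar at 30 °C. I am confident that the risk of an artefact producing that whole pattern is low, because you measure the advancing front directly and restrict the claim to the conditions tested.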